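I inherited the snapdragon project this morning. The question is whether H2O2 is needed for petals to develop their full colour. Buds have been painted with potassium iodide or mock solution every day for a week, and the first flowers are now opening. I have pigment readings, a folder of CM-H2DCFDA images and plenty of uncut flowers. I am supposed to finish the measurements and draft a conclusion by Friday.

A whole week of iodide catches my attention. In Arabidopsis petals, repeated doses raise the superoxide signal while lowering H2O2, so our images may tell half the story. Other labs' findings vary, and snapdragon needs its own check. I'll split sibling petals between CM-H2DCFDA and the superoxide dye dihydroethidium (40 µM, 30 minutes). I'll set dihydroethidium gain on the potentially brighter iodide petals, check the mocks, lock it, and calculate background-subtracted treated-to-mock ratios for both dyes. If superoxide rises, I'll report both shifts and won't blame any colour change on H2O2 loss alone.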